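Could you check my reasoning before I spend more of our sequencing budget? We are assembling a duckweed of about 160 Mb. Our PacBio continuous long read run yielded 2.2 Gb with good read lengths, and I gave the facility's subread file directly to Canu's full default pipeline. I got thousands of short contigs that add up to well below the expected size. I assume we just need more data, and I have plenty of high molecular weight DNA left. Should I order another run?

Yes, order it. A short, shattered Canu assembly can also result from feeding it CONSENT-corrected reads with its own correction disabled. In that case, the first move is to rerun from raw reads before buying or tuning anything. You already supplied raw subreads and ran every stage, so that explanation is ruled out.

Your depth is 2.2 Gb divided by 160 Mb, or about 14x, before losses in correction and trimming. That is thin enough to explain what you see.

1. Aim for at least 40x, which is 6.4 Gb altogether. Order another 4.2 Gb, plus a margin for chloroplast and bacterial reads.
2. Use DNA from the same clone, and check that it is still intact.
3. Pool the old and new subreads, and run the full Canu pipeline in a fresh directory with `genomeSize=160m`.
4. Polish, check base accuracy, and see how close the total length and the length in contigs over 50 kb come to 160 Mb.

Your workflow can stay as it is.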